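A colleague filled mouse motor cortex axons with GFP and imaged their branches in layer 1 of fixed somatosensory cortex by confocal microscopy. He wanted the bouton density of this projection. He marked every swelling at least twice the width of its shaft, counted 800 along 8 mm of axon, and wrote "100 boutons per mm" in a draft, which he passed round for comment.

The arithmetic supports "100 varicosities per mm". In this sort of preparation, roughly a third of swellings may be hollow or contain only mitochondria, and his width rule cannot guarantee a synapse. It also excludes any synapse on an unswollen stretch.

If the paper depends on bouton density, he should reconstruct some of these same axons by electron microscopy. The proportion of his swellings bearing synapses is p, and the proportion of all presynaptic sites that he caught is s. His estimate becomes 100 × p/s per mm, with uncertainty from both proportions and from resampling axons or mice.

Otherwise, he should keep the raw figure and add a sensitivity range. Assuming, purely for illustration, p of 0.5–0.9 and s of 0.7–1 gives about 50–130 per mm.

A provisional p near 0.6 is defensible for fixed, confocally imaged layer 1 axons of this pathway, but it leaves missed synapses unaddressed. Its support is thin, and other pathways scored differently give much higher values, so he should test it against his own scoring.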